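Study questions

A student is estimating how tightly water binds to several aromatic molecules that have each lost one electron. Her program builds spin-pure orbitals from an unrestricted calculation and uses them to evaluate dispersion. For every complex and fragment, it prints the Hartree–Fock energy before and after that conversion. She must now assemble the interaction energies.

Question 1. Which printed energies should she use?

A hasty result would use the spin-pure energies, typically losing accuracy for these complexes. In this method, HFLD, only dispersion needs restricted orbitals. She should calculate E(complex) − ΣE(fragments) from counterpoise-corrected unrestricted energies, then add dispersion.

Question 2. Should poor unrestricted MP2 results deter her?

No. MP2 can rank the references in the opposite order from HFLD.

Question 3. When should she consider restricted reference energies?

She should do so only on finding strong spin contamination in a complex or fragment. An ⟨S²⟩ deviation above 0.2 is an uncalibrated warning, so she should settle disagreements with CCSD(T).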